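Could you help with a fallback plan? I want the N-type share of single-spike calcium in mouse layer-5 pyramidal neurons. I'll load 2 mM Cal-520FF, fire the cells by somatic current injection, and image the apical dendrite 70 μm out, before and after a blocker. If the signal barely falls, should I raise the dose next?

Your estimate assumes that everything except the target stays put. When a blocker disturbs a second contributor, the difference contains both changes. Binding assays can suffer from this: unlabelled competitor can displace a peptide-bearing antibody fragment even from cells that nominally lack its receptor, possibly by competing for nonspecific contacts.

Your second contributor is spike shape. In these dendrites, N-type channels can activate BK potassium channels, which help end the spike. Blocking them can widen it, letting in enough calcium elsewhere to conceal or reverse the loss. You might dismiss a real source.

Not every laboratory sees this, so check before changing the dose. Image voltage at the same distance with JPW1114 at 20 kHz, using identical drug delivery. Align the peaks and look for widening within the next 0.5 ms. If you find it, or calcium rises, apply 1 μM iberiotoxin to block BK, then add your blocker. Report 1 − (signal with both)/(signal with iberiotoxin), noting that it describes the broadened spike.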